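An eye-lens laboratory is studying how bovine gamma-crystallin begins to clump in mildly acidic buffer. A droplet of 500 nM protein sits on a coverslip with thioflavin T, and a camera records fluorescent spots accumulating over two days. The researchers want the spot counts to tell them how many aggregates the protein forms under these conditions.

A spot is counted only if an aggregate both forms and is detected. At dye concentration d, the count is therefore approximately C = N(d) × p(d), where N is the number formed and p is the fraction detected. The desired quantity is N(0).

Adding dye may raise p while lowering N, so a bright image cannot validate the dose. With dilute full-length p53, 10 µM thioflavin T can reduce formation, while 1 µM allows detection without significant disturbance. Those values may not carry over to crystallin, so the two factors must be separated.

Grow parallel samples at d = 0, 0.5, 1, 5 and 10 µM, using the lowest protein concentration that aggregates measurably. Bring all to 10 µM immediately before the final image. For comparable particles, p now cancels, giving C(d)/C(0) ≈ N(d)/N(0). Check areas and intensities too, because growth can change without altering counts.

It follows that the working dose is the smallest d that permits live detection, keeps this ratio near one and leaves particle properties unchanged. Nothing in the argument requires dye to outnumber protein.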